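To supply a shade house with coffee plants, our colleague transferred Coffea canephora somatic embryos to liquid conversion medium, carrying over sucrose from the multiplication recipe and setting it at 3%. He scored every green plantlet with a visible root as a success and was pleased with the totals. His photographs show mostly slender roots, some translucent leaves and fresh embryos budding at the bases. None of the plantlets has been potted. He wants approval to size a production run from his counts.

These counts cannot size the run, because they treat a frail root and a strong one alike. The photographs make the conversion sugar the first thing to check. In black pepper, sucrose converts most embryos but leaves weak taproots, and around half the plantlets can be expected to die in hardening. Glucose gives pepper thick roots and far better survival. That may not carry over to coffee, since some species prefer sucrose or maltose.

He should set up at least three flasks with 30 g/L sucrose and three with 30 g/L glucose, adding a maltose set if embryos allow. Other conditions should match, and the multiplication medium should stay as it is. He should score taproot thickness, branching and glassiness, then harden every group identically where the crop will be raised.

The best sugar is the one with the highest conversion fraction multiplied by survival fraction. Dividing his plant target by that product gives the embryos required. Separating out osmotic effects would also take equimolar controls, because 30 g/L is about 167 mM glucose but only 88 mM sucrose.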